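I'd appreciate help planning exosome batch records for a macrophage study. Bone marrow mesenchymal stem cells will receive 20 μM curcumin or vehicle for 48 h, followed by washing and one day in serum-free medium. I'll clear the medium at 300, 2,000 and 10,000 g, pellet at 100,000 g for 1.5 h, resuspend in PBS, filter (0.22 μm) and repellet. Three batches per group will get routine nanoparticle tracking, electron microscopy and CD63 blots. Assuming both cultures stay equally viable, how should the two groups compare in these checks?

These checks report particle size and number, morphology and the presence of a vesicle marker. Curcumin pretreatment may alter RNA, protein or small-molecule cargo, but such changes need not affect a vesicle's appearance, and the identical spins and filtration select the same size range from both groups.

One possible concern is that poorly soluble curcumin could form aggregates that pellet and are counted as vesicles. However, 20 μM is only about 7 μg/mL, much of it degrades over 48 hours, and the treatment medium is washed away before collection. Any remaining aggregates would also have to escape the clearing spins and filter, so a substantial contribution is unlikely. Another possibility is that curcumin changes cell number or secretion rate, even at equal viability. That could shift yield, but is unlikely to change the kind of particle recovered. Equal viability also gives little reason to expect more apoptotic debris in one group.

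The two groups should therefore look much alike. Both should show overlapping size distributions, peaking at roughly 100 to 150 nm by nanoparticle tracking, round or cup-shaped vesicles that appear somewhat smaller by negative-stain electron microscopy, and a broad CD63 signal at roughly 30 to 60 kDa. The same identity criteria can serve for all six batches. Records should include passage, cell count and viability at harvest, medium and resuspension volumes, modal size, particles per producing cell and the basis for blot loading, with yield and CD63 intensity recorded without requiring them to match. Similar results would support comparable small-vesicle preparations, leaving any functional difference to the macrophage assay.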